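A pharmacologist would naturally assume that a dose which silences a receptor's pathway for one growth factor silences it for another. Yet a drug that abolishes the signal from BMP leaves part of the same signal from TGF-β, possibly because the blocked receptor still helps a neighbour.

Likewise, tell software to remove all the variation from vowels played back to a speaker, and much can remain, probably from imperfect tracking and filtering. The mechanisms differ, but in both cases the zero you requested isn't the zero you received.

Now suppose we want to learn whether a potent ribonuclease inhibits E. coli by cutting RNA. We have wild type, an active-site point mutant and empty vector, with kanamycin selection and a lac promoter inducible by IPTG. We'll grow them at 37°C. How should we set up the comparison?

Our mutation is like the drug, and withholding inducer is like the software setting. Here, though, catalysis and overexpression can magnify whatever remains. I'd suspect sick wild-type cells before induction, and sick mutant cells after it, making cutting seem irrelevant.

In yeast, potent Rho-modifying glycosyltransferases can behave this way. Wild type inhibits on glucose, with GAL1 repressed, and even the mutant inhibits on galactose, probably through leak and residual activity. So check your bacteria at both levels. Preculture with glucose, match densities, and spot fivefold dilutions with and without IPTG. Read the uninduced plate first, against vector. If only wild type suffers there, you have evidence for catalytic dependence, however alike the induced rows look.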